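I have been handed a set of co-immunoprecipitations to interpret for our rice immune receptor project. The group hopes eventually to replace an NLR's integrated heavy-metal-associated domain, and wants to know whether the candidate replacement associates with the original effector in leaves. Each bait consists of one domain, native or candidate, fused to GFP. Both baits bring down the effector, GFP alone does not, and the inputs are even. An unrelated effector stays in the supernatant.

Could something other than the domain be holding this effector? With a full-length chimera I would have to ask, because the retained parts of an NLR can bring down the original effector without recognizing it. That would call for a domain-deleted receptor.

My baits, though, contain only the domain and GFP. Deleting the domain leaves GFP, and that lane is already clean. I will read the blot as usual and report that the candidate domain associates with the effector in leaves. Whether a finished receptor activates is a later experiment.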